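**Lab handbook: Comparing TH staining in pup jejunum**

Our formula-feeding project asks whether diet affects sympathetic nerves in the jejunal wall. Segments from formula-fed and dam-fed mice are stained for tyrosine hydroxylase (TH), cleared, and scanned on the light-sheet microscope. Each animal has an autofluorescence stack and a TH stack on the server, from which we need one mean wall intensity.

1. Use coded, position-matched samples processed together, because location and batch both affect brightness.
2. Before outlining anything, render both channels as 3D surfaces and search all around for edges where muscle ends. Avoiding tears is insufficient, because muscle can strip off with the myenteric plexus and leave normal-looking tissue.
3. Accept only wall with both myenteric and submucosal plexuses complete, rejecting segments without any. Missing layers mimic nerve loss. Settle doubts in slices, and retain faint but intact areas, which may reflect biology.
4. Keep TH visible and cut away bundles arriving from outside. They inflate the mean and can hide within autofluorescence outlines. Identify them by course, since thresholding can delete plexus too.
5. Omit mucosa and lumen to limit nonsympathetic signal.
6. Divide summed original TH intensity inside the mask by its volume, so region size is accounted for.
7. Reinspect masks in 3D, compare excluded fractions between diets, and remeasure with altered trimming and none, because these biases remain unquantified.
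8. Add fiber length before claiming altered density, because intensity also depends on TH per axon.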